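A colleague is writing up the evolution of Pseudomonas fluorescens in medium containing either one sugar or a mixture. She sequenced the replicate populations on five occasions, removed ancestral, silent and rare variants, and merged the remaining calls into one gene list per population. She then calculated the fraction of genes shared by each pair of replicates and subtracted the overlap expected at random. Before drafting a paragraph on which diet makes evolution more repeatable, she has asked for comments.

The step to revisit is the merging, which gives a mutation glimpsed once the same weight as one that stayed throughout. In the Jaccard fraction, intersection over union, a glimpsed gene belonging to only one replicate adds to the union alone. If such genes double the union, similarity halves with no change in the lasting mutations. Unequal numbers of them could therefore create an entire diet effect.

Her two precautions do not cover this. A variant can clear the rarity threshold on one occasion and vanish. Random overlap is tiny when a few dozen genes are drawn from thousands, so subtracting it barely moves the score.

She should return to the cleaned calls and count, for every mutation in every population, the occasions on which it appears. Counting by gene would be wrong, since different short-lived mutations in one gene would look continuous. Alongside her existing lists, she should build lists from mutations present on at least two occasions, whether or not they fixed. She should then count the genes each population loses and see whether losses follow diet, sequencing depth or batch.

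Next, for both versions, she should subtract one diet's mean pairwise similarity from the other's. The test should shuffle diet labels across populations and recompute that difference, because pairs that reuse a population are not independent observations. A further run should restore high-frequency mutations that debuted in the last sample.

The paper should show both effect sizes and draw conclusions about lasting parallelism from the repeated detections. Should the effect dwindle, with heavier losses in the less similar diet, transients are the probable cause. Should it hold, they cannot be the only cause. Evidence on how often this changes a conclusion is thin, so her own rerun is the best guide. She should also note that sparse sampling can discard adaptive mutations, persistence does not prove selection, and a nonsignificant difference does not demonstrate equality.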